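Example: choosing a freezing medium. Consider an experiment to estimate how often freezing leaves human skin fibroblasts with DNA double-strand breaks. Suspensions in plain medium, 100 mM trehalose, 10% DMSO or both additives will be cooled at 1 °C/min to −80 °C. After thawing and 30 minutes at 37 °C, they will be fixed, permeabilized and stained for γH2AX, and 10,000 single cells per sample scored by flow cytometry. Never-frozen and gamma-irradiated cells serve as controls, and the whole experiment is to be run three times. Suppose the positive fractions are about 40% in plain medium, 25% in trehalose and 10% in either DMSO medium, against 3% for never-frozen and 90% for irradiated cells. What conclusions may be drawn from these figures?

Flow cytometry records total antibody fluorescence per cell. It cannot distinguish discrete γH2AX foci at breaks from the diffuse nuclear staining of stressed or dying cells, or from abnormal staining of disrupted nuclei. Freezing without DMSO severely injures a large share of fibroblasts, easily enough to account for a 30-point gap. Thirty minutes is short for full apoptosis, but ice and osmotic damage are immediate. Even without any directly induced breaks, the same ranking could appear. Irradiated cells show that the stain detects breaks, but neither control contains freeze-damaged nuclei.

The error can also run the other way. Ruptured cells may lack the ATP to phosphorylate H2AX, or be discarded as debris, so the 10,000 scored cells represent a differently selected population in each medium.

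The figures show that DMSO gives the lowest γH2AX-positive fraction among recovered cells, that trehalose alone is intermediate, and that adding it to DMSO brings no evident gain. They do not show that 40%, 25% and 10% of cells carry double-strand breaks, and probably overstate the frequency in intact cells. Estimating that requires a fixable viability dye, recovery counts and microscopy for colocalised γH2AX and 53BP1 foci, with pan-nuclear and S-phase cells scored separately.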